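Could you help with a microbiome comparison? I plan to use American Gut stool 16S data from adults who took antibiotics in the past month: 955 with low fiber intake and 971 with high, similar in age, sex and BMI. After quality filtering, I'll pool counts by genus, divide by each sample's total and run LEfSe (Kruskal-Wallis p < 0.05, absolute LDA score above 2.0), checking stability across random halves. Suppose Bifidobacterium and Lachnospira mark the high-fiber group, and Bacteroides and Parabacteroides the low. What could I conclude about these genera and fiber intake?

My first thought is that dividing by each sample's total ties the genera together, so a rise in one lowers the share of all the others. Could that manufacture this pattern? Bifidobacterium and Lachnospira usually make up a few percent of adult stool reads at most. If together they gained roughly two percentage points, everything else would shrink by only about 2% of its own value, too little to make Bacteroides a convincing marker. The reverse matters more, because Bacteroides is abundant. Yet even a fall from 30% to 25% would lift the others by only about 7%, and would lift them all alike. I'd therefore doubt that normalization explains specific, sizeable enrichments, and the log ratio of the two high-fiber genera to the two low-fiber genera would give me a contrast independent of the total.

I also wonder about these samples travelling by post at room temperature, which lets organisms such as Enterobacteriaceae bloom. To create the pattern, shipping would have to differ systematically with fiber intake, and I see little reason for that. None of these four genera is a typical bloomer, so I'd remove known bloom sequences and expect mainly less noise.

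Then I consider what else accompanies fiber. People who eat more of it often eat less meat and fat, and their antibiotic courses could differ too. Antibiotic type and timing probably add mostly scatter, but the dietary overlap is real, and it limits any causal claim without undoing the association.

So, if the markers hold across the random halves, I'd conclude that among these recently treated adults, higher reported fiber intake is associated with greater relative abundance of Bifidobacterium and Lachnospira, and lower intake with greater relative abundance of Bacteroides and Parabacteroides. That fits the first pair's ability to ferment plant carbohydrates. It would not establish differences in absolute numbers, or that fiber caused the shift or sped recovery from antibiotics.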